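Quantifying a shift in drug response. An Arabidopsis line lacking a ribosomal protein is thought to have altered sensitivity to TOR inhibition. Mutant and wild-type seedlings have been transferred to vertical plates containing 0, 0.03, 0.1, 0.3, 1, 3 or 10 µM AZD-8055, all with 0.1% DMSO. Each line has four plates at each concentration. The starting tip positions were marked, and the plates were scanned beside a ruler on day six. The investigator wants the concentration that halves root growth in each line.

Total elongation is a sound measure whenever inhibition stays steady throughout the assay. It fails when roots recover partway through, because inhibited and uninhibited days are then averaged together. This can happen with poorly soluble compounds such as rapamycin and WYE-354. The compound here is AZD-8055, whose effect is sustained, so the ordinary endpoint analysis applies.

First, set the image scale from the ruler. Trace each primary root from its starting mark to its tip, following any curves. This excludes the growth made before exposure.

Second, average the roots on each plate. Seedlings on one plate share their medium and surroundings, so plates are the replicates.

Third, express each plate mean as a percentage of the mean for the same line on DMSO alone. Ribosomal mutants often grow slowly without any drug, and dividing by the wild-type control would confuse that slowness with sensitivity.

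Fourth, plot these percentages against the logarithm of concentration and fit a sigmoidal curve for each line. Read off the concentration at which growth is 50% of the control. Expect roughly 0.6 µM for the wild type, and confirm that the tested doses lie on both sides of each estimate.

Fifth, divide the mutant's estimate by the wild type's. Obtain a confidence interval for this ratio, for example by resampling plates within each group, controls included, and repeating the calculation. A ratio below 1 indicates greater sensitivity in the mutant, and a ratio above 1 indicates less, provided that the interval excludes 1. A series like this can resolve differences of about twofold.

Finally, report both curves, the ratio and the untreated growth of each line. The conclusion concerns sensitivity to TOR kinase inhibition. It does not address FKBP12, which AZD-8055 does not require.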